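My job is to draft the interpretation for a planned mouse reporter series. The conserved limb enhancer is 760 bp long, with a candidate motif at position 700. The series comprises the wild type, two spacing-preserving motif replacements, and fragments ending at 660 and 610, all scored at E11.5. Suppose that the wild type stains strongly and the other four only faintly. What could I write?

The argument rests partly on modifying a component where it sits. That can exaggerate its importance, because a bad component may drag down an otherwise capable system. An enhancer can be silenced by independent substitutions and yet remain active with the entire region gone. Such a conflict would send me to inversions and mutations of neighbouring sites.

For that concern to apply, though, the rest of the enhancer must work well without the region. Both shorter fragments lack position 700 and its surroundings, and in this scenario both are as faint as the replacements. Taking away the damaged region would have brought no recovery, leaving no conflict to investigate.

I can use the ordinary reading without adding constructs. I'll report expressing embryos out of all transgenics, with pattern and strength, note that the fragments also lack neighbouring sequence, and write that the results support activating input through this motif in the reporter.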